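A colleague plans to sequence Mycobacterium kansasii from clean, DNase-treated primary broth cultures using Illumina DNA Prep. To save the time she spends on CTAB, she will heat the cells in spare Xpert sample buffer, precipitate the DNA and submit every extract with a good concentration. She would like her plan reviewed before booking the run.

She should change the lysis. With tuberculosis cultures, Xpert buffer extracts fail library preparation however good the concentration, and precipitation doesn't rescue them. GenoLyse, followed by ethanol precipitation and bead clean-up, maps about as well as CTAB.

That evidence is limited and doesn't cover M. kansasii, so she should split a few cultures, including a low-yield one, between GenoLyse and CTAB. A PCR suited to her species is worth running first, though a band won't guarantee good sequencing. She should adopt GenoLyse only if mapping and depth per read are at least comparable.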